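An antibody blot is meant to show whether focal adhesion kinase gets cut after DNA damage. A smaller band duly grows, but in some cells it is FRNK, a separately made protein identical to the kinase's tail.

Similarly, gels are used to count how often a reverse transcriptase jumps to an acceptor template. Jumps to spare copies of the starting template can give equally long products, inflating the count. In both cases, size cannot reveal origin.

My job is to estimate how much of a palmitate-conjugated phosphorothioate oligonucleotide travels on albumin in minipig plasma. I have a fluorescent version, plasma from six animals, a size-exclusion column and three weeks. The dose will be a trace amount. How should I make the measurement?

Integrating the albumin-sized peak would be another identification by size, and would sweep in anything that migrates alike. Other carriers would be my FRNK or my stray jumps, making albumin's share too high.

In mice, limited evidence says that such a conjugate stays at 60–80 kDa even without albumin, instead of moving to lipoproteins. Histidine-rich glycoprotein, a tight binder of the oligonucleotide itself, is a plausible carrier. For pigs this is only a suspicion.

I will measure affinities with and without palmitate for pig albumin, histidine-rich glycoprotein, transferrin and lipoproteins. Each gets a weight, w, of site concentration divided by Kd, and a share of roughly w/(1 + Σw). I will test the leading assignments by selective depletion and add-back.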